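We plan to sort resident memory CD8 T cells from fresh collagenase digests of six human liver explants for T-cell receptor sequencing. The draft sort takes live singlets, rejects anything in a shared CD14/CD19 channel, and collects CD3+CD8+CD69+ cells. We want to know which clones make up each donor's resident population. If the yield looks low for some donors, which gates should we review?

Review the shared channel first. In fresh human liver digests, some genuine single CD8 T cells carry CD14, typically just under a tenth and nearly half in some donors. They are strong cytokine producers, and your sort would send them and their receptors to waste. Labs differ on how common they are, so measure them in your explants.

1. Move CD14 to its own detector and block Fc receptors.
2. Gate live, lymphocyte-sized CD45+CD3+CD8+ cells lacking CD4, CD19 and CD56. Keep singlet gates strict, because real T cell–monocyte doublets also stain for CD3 and CD14.
3. On a few digests, set the CD14 boundary with a fluorescence-minus-one control and compare resident cell counts with and without the positive events.

Why would a T cell carry CD14? In culture, CD8 T cells acquire the protein by contact with myeloid cells. That is the likely source in liver too, though it is unproven there. Your decision doesn't depend on the answer, since the sorter rejects them whatever the source. Collect your resident CD8 singlets regardless of CD14 staining.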